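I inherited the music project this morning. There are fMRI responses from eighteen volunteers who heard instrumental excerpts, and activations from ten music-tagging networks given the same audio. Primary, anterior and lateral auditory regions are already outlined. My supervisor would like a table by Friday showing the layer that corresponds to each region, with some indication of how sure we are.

My first impulse is to fit ridge models, take the winning layer and bootstrap over volunteers. But those intervals would only tell me whether other people give the same answer under ridge. They could be tiny while another reasonable metric picked a distant layer.

So the table needs two columns. One gets the layer with the best held-out, noise-corrected voxel predictions. The other comes from representational similarity analysis (RSA). I'll compute one minus the Pearson correlation between patterns for every pair of excerpts, then find the layer whose dissimilarities have the highest Spearman correlation with the region's. Ridge can downweight features that cortex lacks, while RSA counts them, and neither is established as right.

I'll express the winners as relative depth, (index − 1)/(layers − 1), and correlate the columns across network-region pairs. My yardstick is each metric's agreement between two sets of nine volunteers. If both replicate well but match each other poorly, the assignments depend on the metric. I'll then label them accordingly, and Friday's conclusion may only be which regions lie deeper under both.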